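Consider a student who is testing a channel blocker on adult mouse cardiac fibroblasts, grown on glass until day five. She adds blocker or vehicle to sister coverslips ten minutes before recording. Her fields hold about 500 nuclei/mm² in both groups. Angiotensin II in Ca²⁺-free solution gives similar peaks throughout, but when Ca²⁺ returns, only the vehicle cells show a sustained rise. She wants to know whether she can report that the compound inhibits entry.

A hasty verdict would blame the culture for those flat traces and throw away a sound result. You can see where the suspicion comes from. When these fibroblasts spend about five days thinly scattered on glass, they become myofibroblast-like, release less Ca²⁺ and can lose measurable entry without any drug. The working target for avoiding that, based on limited evidence, is more than about 300 cells/mm².

Now look at her count. Both groups sit near 500, in the very fields she recorded. They are sister cultures of the same age, and ten minutes of treatment could not have changed how they grew. Her vehicle cells also show that this preparation is capable of entry. She has no reason to replate.

So she analyzes the experiment in the ordinary way. For each cell, she subtracts the baseline just before Ca²⁺ readdition from the plateau after it. She averages by treatment within each heart and compares the paired values across independent isolations. If the difference holds, she reports that the compound inhibits entry under these conditions.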